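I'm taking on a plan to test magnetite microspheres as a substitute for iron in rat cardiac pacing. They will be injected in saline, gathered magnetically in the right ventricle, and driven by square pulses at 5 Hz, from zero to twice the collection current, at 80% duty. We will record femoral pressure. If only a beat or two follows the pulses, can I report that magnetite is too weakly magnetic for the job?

That explanation would be easy to believe, since magnetite saturates well below iron. Yet the timing offers another. We would be asking free bodies to deliver repeated taps while giving them very little time to withdraw. If they are still packed against the surface when the next pull arrives, they have no distance over which to gain speed.

At 80% duty, our spheres get 40 ms of freedom per cycle. Iron itself barely paces rats on that schedule, despite being retained, probably because the wall needs a fast impact. I don't know how quickly magnetite spheres loosen, but I have good reason to suspect the same failure. I might reject a usable material under conditions in which the established one fails too. Calculating the static force wouldn't distinguish the explanations.

For a fair test, the field should be off most of the time, and I should accept the washout that follows. I'll collect steadily during injection and for 30–60 seconds after it, then run 40 ms on and 160 ms off, checking that both current and field vanish. Iron will be the positive control. If we try the original timing and it fails, I'll shorten the pulses without adding spheres, since recovery would place the fault in the timing. Only if iron captures and magnetite doesn't with the long gaps will I start blaming the spheres.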